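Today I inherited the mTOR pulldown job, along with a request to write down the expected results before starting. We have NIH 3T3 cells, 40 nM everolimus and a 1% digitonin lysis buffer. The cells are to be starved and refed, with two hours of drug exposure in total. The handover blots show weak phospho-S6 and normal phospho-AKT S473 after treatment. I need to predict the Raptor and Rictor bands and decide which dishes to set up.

Above all, I must measure Rictor as something the drug can change, and my prediction is that both Rictor and Raptor will fall below vehicle. The normal phospho-AKT tempts me to predict steady Rictor, but it reflects kinase activity, phosphatases and feedback. My beads will report what stays bound through extraction. FKBP12-recruiting drugs such as everolimus can reduce that binding while sparing AKT phosphorylation.

I will therefore divide each partner by the mTOR precipitated in its lane, then divide the treated ratio by the vehicle ratio. Each lysate will also supply phospho-S6 and phospho-AKT blots.

I need starved dishes as well as refed vehicle and refed drug dishes. Serum alone should lift Rictor recovery by something like 30%. A treated value near the starved level would suggest a blocked rise, whereas a clearly lower one would suggest loss of existing association too.

Starvation will last twelve hours. I will add drug at hour eleven, keep it in the refeeding medium, and harvest at hour thirteen. Harvesting at the five-minute AKT peak could miss the slower changes in binding.

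I will plan at least four matched biological replicates, since a drop of a fifth could disappear in the noise of one Western.

For confirmation, I will precipitate Rictor and probe for mTOR. Denaturing blots will help me avoid mistaking a hidden epitope for a missing protein. I will also add sapanisertib dishes at the lowest dose that suppresses substrate phosphorylation. I expect those to lose phospho-AKT yet keep their partners, which would argue against kinase inhibition as the sole cause.

If my prediction holds, I will write "reduced recoverable association." It would not prove a bad IP, inactive mTORC2 or disassembly in living cells, as lysis may break weakened complexes. The mechanism is unknown, and the detailed evidence covers one line and detergent, so our conditions need this direct test.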